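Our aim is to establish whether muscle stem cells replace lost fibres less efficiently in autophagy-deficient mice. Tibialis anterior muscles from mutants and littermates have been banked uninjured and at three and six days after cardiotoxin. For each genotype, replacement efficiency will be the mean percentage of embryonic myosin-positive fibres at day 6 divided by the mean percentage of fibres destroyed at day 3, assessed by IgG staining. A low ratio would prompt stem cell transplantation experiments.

The ratio depends above all on its denominator. With autophagy impaired, IgG can enter fibres across most of an injured section without apparently killing them. Survivors need no replacement, so counting them as destroyed could make normal regeneration look defective.

Sections from all three collections will be stained for IgG, laminin and nuclei and scanned in full. Neighbouring sections will receive H&E, embryonic myosin and dystrophin stains, using non-mouse primaries to avoid detecting endogenous IgG. Intensity cut-offs and normal size ranges will come from uninjured muscle of the same genotype, as mutant fibres may start smaller.

On coded images, a positive fibre will count as necrotic when infiltrating cells surround or invade it, typically with a shrunken or irregular outline. One that retains normal size, shape and peripheral nuclei, without surrounding infiltrate, will count as leaky, even if dystrophin or nNOS has moved inside. Undamaged fibres (negative and normal-looking), regenerating fibres and ambiguous fibres will have their own totals.

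For every animal, we will compute 100 × fibres in each class / all fibres in the section. Only the necrotic percentage will enter the efficiency denominator. Infiltrated area and necrotic fibres per unit of that area will accompany it, because leakiness can coexist with greater death or delayed clearance.

Before interpreting the ratio, we will examine day 6 tissue where the leaky zone would have been. Survival predicts full-sized, IgG-negative fibres with peripheral nuclei and dystrophin back at the membrane. If we instead find small, centrally nucleated fibres containing embryonic myosin, we will treat that zone as lost and revise the denominator. IgG clearance by itself will decide nothing.

Such recovery has limited support, from a single line, and our time points use different mice, so survival will remain an inference. Should uptake stay within the infiltrated lesion, the ordinary positive count will serve.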